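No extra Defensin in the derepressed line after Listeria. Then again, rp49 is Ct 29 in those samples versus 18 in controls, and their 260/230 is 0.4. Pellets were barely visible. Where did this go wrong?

Most likely at the RNA extraction. An 11-cycle shift in rp49 means roughly 2,000-fold less amplifiable template, so Defensin could simply be below detection. Tiny pellets and a 260/230 of 0.4 suggest low yield, probably with guanidine or phenol carryover, although very dilute RNA gives poor ratios anyway.

To separate the two, run rp49 on neat and 1:10 cDNA. A delay of about 3.3 cycles points to too little template, while a smaller delay or an earlier Ct means PCR inhibition. Spiking suspect RNA into a control reverse transcription will reveal inhibition at that step. If Qubit shows plenty of RNA, reprecipitate with 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol, then wash twice.

Otherwise, start again with ten live flies per sample, thoroughly homogenised in 500 µl TRIzol. Stay clear of the interphase, add 10 to 20 µg GlycoBlue before the isopropanol so you can follow the pellet, and wash twice with 75% ethanol. Use a column kit if yields stay poor. If this line succumbs quickly to Listeria, harvest earlier, since dead flies give degraded RNA.

Process both genotypes together, including uninfected flies, where derepression may be clearest. Reverse transcribe 500 ng of DNase-treated RNA each, and look for rp49 within a cycle or two across samples before judging Defensin.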